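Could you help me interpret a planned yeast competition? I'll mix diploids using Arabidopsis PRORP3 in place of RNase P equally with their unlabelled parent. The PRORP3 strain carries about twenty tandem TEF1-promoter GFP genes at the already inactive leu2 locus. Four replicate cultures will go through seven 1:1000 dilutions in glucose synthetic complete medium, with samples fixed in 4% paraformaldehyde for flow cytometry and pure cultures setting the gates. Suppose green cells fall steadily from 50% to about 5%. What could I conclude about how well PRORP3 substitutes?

Let's first size the effect. Each 1:1000 dilution allows about ten doublings, so we have roughly 70 generations. The green to unlabelled ratio falls from 1 to about 1/19, a disadvantage of roughly 4% per generation.

Now, what differs between our competitors? One has PRORP3, but it also has twenty strongly expressed GFP genes. Using the inactive leu2 locus avoids disrupting anything useful, but we still pay for making the protein. As a rough estimate, this array could take several percent or more of total protein synthesis, with a growth cost of several percent. That is as large as our entire effect, and it recurs in every replicate.

We could also lose repeats by recombination. However, cells would need to lose nearly all of them to leave the green gate, so that is a less likely explanation.

We can conclude only that the labelled PRORP3 strain is about 4% less fit. GFP could plausibly explain all of that, even if PRORP3 substitutes perfectly. We should compete the parent carrying a matched array against the unlabelled parent, and reverse the labels, ideally using single-copy GFP. Only a disadvantage that follows PRORP3 in both orientations can be assigned to the swap.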